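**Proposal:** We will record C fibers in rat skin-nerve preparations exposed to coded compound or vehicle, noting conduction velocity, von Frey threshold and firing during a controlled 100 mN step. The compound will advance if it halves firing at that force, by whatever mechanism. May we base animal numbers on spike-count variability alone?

**Review:** Experimenter bias would be the first concern, but the solutions are coded.

The design does pair a coarsely graded reading with a finely graded one, and changes can vanish between coarse grades. Filaments may thus miss a real threshold rise, making reduced firing look like a pure loss of gain. That misleads, however, only when a conclusion depends on telling the two apart. Your compound advances whether it removes spikes by raising threshold or by lowering gain, and the controlled step measures that loss directly. A hidden shift may well occur, but cannot alter the decision.

So yes, size the experiment to detect a halving of the spike count, allowing for fibers clustering within animals, and collect the filament values as planned.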